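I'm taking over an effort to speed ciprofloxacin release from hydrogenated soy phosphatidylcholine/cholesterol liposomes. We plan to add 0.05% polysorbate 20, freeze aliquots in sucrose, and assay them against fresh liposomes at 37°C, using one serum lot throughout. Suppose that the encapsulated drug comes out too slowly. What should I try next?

Serum variability is the obvious suspect, but a single lot removes it. I'd be tempted to use more additive, or a relative, although a freeze stands between that adjustment and my measurement. If freezing crystallizes the cargo, little remains dissolved to drive release, and an additive may merely spill some at the start. A relative may not tolerate freezing at all.

Here the ciprofloxacin does crystallize, so I could spend weeks raising the starting free fraction and mistake that for progress.

Polysorbate 80 is no way out, because it agglomerates these liposomes on freezing despite sucrose, for reasons unknown. Brij 30, like polysorbate 20, avoids that, but both mainly add a burst and leave the remainder releasing at roughly half the unfrozen rate. My next trial will therefore be unfrozen, with 0.2%, 0.3% and 0.4% polysorbate 20 under hypotonic conditions. I'll judge each by the share of initially encapsulated drug that escapes in thirty minutes.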